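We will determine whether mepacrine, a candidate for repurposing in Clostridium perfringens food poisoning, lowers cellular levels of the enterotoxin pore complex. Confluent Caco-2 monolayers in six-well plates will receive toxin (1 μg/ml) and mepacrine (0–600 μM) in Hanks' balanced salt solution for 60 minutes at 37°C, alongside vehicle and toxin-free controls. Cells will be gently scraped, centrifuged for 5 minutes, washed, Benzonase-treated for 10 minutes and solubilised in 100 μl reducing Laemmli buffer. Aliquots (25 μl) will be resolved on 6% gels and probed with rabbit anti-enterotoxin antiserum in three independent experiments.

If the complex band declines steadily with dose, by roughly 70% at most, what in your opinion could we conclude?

Let's put the amounts side by side. We have roughly 30 nM toxin and up to 600 μM drug, so the toxin cannot use up the drug. An hour is ample for the complex to assemble, and it resists SDS, so it should survive the short processing steps and resolve on a 6% gel, given the usual unboiled preparation.

We load a quarter of each recovered pellet, so could the decline simply be lost cells? Starting from roughly one to two million per well, we would need to recover less than a third as many at the top dose, with graded losses in between. Scraping and washing might vary recovery by roughly 10–20%, but would not track dose. The obvious systematic bias also runs the other way: toxin-only cells are the most damaged and easiest to lose, so protection by mepacrine would tend to improve recovery and strengthen the band.

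Could high-dose mepacrine cause losses itself? It is an amphiphile and may stress cells at 600 μM. But detached cells still pellet when we harvest them with their buffer, as do most leaky ones. We would need most of the monolayer to disintegrate or be discarded within an hour, which is unlikely and would be conspicuous in the wells and pellets. A total-protein stain on the blot would readily confirm comparable recovery.

We could reasonably conclude that mepacrine lowers cell-associated pore complex in a dose-dependent way, by roughly 70% at most under these conditions. The blot would not tell us whether it reduces toxin binding, assembly or complex stability.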